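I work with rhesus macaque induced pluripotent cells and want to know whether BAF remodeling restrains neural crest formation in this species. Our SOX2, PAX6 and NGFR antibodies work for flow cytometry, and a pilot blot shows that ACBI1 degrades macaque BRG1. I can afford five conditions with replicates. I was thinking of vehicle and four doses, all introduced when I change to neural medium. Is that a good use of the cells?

Spend those conditions on timing, using one dose that clears BRG1. All four doses could look inactive if cells begin choosing their fate before the protein, or its influence on chromatin, has faded. Depletion should already be established when neural medium goes on, which I will call day 0.

| Condition | Exposure | Purpose |
|---|---|---|
| DMSO | Day −1 to harvest | Sets the baseline |
| ACBI1 | Day −1 to harvest | Provides the main test |
| ACBI1 | Day 0 to harvest | Tests a later start |
| ACBI1 | Day −1 to day 0 | Tests pretreatment alone |
| ACBI1 | Day −1 to day 3 | Tests an early window |

Refresh media daily. Use sister wells to check BRG1, OCT4 and NANOG on day 0, and BRG1 recovery a day after each washout. On days 6 and 9, look for an NGFR-positive minority lacking both SOX2 and PAX6, since overall PAX6 may stay high.

This schedule derives from one human line, so refine it for macaque cells by moving starts and washouts independently. Attributing an effect specifically to BRG1 will require SMARCA4 knockdown, as ACBI1 also targets SMARCA2 and PBRM1.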